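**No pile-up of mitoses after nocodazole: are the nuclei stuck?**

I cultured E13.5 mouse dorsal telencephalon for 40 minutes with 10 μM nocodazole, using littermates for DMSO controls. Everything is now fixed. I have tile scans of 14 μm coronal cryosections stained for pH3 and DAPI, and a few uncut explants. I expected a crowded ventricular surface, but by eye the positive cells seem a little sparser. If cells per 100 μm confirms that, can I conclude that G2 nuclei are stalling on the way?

**Accepted answer**

Not yet, because the same cells may simply be farther apart. Nocodazole can make the cerebral wall thinner and its ventricular face longer, by something like 20–30%. That is enough to cost you around a fifth of your density without stalling a single nucleus. The evidence differs from lab to lab, but your scans can show whether it happened here.

1. **Measure the whole contour.** Choose sections at matching rostrocaudal levels. Draw a segmented line along the ventricle between landmarks present in every explant, such as the pallial–subpallial boundary and the cortical hem.
2. **Find the expansion factor.** Within each litter, s is the nocodazole length divided by the DMSO length.
3. **Rescale the treated values.** Work out 100 × pH3 count ÷ traced μm for each explant, then multiply by s. If s were 1.25, a density at 80% of control would come back to exactly 100%. Totaling the apical mitoses between your landmarks makes the same adjustment.
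4. **Verify the shape change.** Use DAPI to see whether treated walls are thinner.
5. **Examine the other axis.** Stain the uncut explants for ZO-1 and image their ventricular faces. A treated/control endfoot area ratio near s supports the length correction. A ratio near s² suggests equal rostrocaudal spreading, so each 14 μm section samples fewer cells and you should multiply by s² instead. That might even uncover the accumulation you expected.
6. **Compare with DMSO.** Show the raw values, the factor and the rescaled values. Include the uncertainty of the factor in your confidence interval, since littermates differ in size and landmark placement is imperfect.

Base your conclusion on whatever gap is left, and treat a small one cautiously. A clear deficit would be consistent with stalling. Still, a fixed count reflects both entry into mitosis and exit from it, and nocodazole can slow the exit. Time-lapse imaging of G2 nuclei is how you would quantify the block.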